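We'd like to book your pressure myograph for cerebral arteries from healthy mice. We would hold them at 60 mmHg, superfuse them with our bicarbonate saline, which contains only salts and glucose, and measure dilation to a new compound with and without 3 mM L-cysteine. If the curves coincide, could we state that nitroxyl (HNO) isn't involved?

Your statement would hang on an inhibitor making no difference, in a preparation where its performance is unknown. That outcome can mean either that the target is missing or that the conditions defeat the inhibitor.

Your saline gives us reason to suspect the second, as it includes no metal chelator. In such buffer, cysteine can leave a genuine HNO donor, Angeli's salt, uninhibited in healthy rat mesenteric arteries, and EDTA corrects this. We don't know whether mouse cerebral arteries behave likewise, but you could be excluding the true mediator.

Please put about 26 µM EDTA in all the saline, and book extra vessels for Angeli's salt with and without cysteine. A working assay should show reduced potency or reduced maximal dilation for that control. If it does, coinciding curves for your compound argue against extracellular HNO. If it doesn't, we would report the test as inconclusive.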